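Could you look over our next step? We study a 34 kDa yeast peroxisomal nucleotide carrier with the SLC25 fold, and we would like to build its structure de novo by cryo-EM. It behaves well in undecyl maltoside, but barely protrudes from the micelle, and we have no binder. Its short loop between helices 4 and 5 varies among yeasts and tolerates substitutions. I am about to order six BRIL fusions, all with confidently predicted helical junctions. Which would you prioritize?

Keep those in reserve, because well-predicted junctions can still flex and blur your carrier. First replace that variable loop with the whole nanobody epitope from the corresponding loop of uncoupling protein 1. Match the backbones, keep helical register, omit linkers and copy nearby supporting residues. Give the published nanobody TC-Nb4's Fab-contacting framework residues, then add the universal Fab NabFab and its elbow-stiffening nanobody. The tighter coupling can reveal side chains. Evidence comes from one carrier, so confirm transport, coelution of all four components and detail within your own protein's helices.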